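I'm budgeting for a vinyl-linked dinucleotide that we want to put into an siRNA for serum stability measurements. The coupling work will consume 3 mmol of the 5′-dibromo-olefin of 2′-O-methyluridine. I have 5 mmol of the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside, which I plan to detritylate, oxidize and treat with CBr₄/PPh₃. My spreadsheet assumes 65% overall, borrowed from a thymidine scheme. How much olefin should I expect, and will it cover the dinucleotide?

Your scheme takes 2′-O-methyluridine through oxidation and olefination with its N3-H still free. Thymidine can do that, but with your nucleoside you should expect an extremely low yield and a highly polar compound, probably because the uracil enters a side reaction. More heat or a longer run will not recover it, so the plan would use up your stock and leave next to nothing to couple.

Switch to the N3-benzoyl route, which gives about 50–55% over oxidation and olefination and about 35% from the compound you hold. Do not take the trityl off yet.

1. Protect the base by stirring with 1.5 equivalents of benzoyl chloride and 1.8 equivalents of diisopropylethylamine in pyridine at room temperature for 3–4 hours.
2. Free the 5′-hydroxyl with a one-hour treatment in 3% trichloroacetic acid in dichloromethane containing 3.1 equivalents of triethylsilane.
3. Make the aldehyde with 2.5–2.6 equivalents of IBX in acetonitrile, holding it at 85 °C for two hours behind a shield. Let it cool, filter it, and dry the crude material by co-evaporating with anhydrous acetonitrile.
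4. Combine 2 equivalents of CBr₄ and 4 of PPh₃ in dry dichloromethane and keep them at 0 °C for 30 minutes. Introduce the aldehyde dropwise at 0 °C, then stir for two hours at room temperature.

Keep all of these conditions, including the oxidant. The benzoyl is the likeliest source of the improvement, but it is the complete procedure that is known to work. If you later want to drop the protection, first compare about 0.1 mmol each of the N3-H and N3-benzoyl alcohols with identical reagents, checking crude NMR or LC-MS after both reactions.

As for the budget, 5 mmol at 35% gives about 1.75 mmol, which is well short. To reach 3 mmol you need 3 ÷ 0.35, or about 8.6 mmol. Change the spreadsheet to 35%, bring your stock up to 10 mmol, and benzoylate it first.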